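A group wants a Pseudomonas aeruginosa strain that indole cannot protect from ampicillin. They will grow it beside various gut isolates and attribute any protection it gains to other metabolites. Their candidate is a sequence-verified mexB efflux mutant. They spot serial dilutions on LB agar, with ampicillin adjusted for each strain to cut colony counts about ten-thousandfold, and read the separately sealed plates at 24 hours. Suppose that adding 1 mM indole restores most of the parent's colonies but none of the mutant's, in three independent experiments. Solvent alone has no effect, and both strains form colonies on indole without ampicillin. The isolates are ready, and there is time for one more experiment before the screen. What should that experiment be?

The parent is rescued by 1 mM indole and the mutant is not, across three experiments. Matching the ampicillin challenge removes the objection that the more sensitive mutant was simply overwhelmed. Solvent is controlled, and separate sealing keeps indole vapour from crossing between plates. The customary next step would be to complement mexB and then start screening.

Suppose they did that successfully, and a protective metabolite from the screen nevertheless turned out to be indole. What would have been missed? A second mutation would not explain it, because the strain only needs to be unresponsive, whatever the genetic cause. Complementation would clarify the mechanism without testing that requirement. Nor is outright killing by indole the explanation, since the mutant forms colonies on it.

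The weaker point is that they have tested one concentration. Indole can act as a signal, but around a millimolar it can also stress membranes, and an efflux mutant may tolerate that poorly. Forming colonies on indole alone does not show that the cells can bear it together with ampicillin. Indole might still induce protection through another pump or a beta-lactamase, while at 1 mM its burden cancels the benefit or delays colonies beyond 24 hours. At a lower concentration, the protection could reappear.

Is that plausible enough to spend the last experiment on? Loss of the protective pump remains the simplest reading, but Pseudomonas has other defences, and neighbouring isolates will supply gradients of indole rather than a uniform 1 mM. The screen will therefore expose the mutant to precisely the concentrations that nobody has tested, and any rescue there would be credited to something else.

I would run an indole dose series on the mutant at its adjusted ampicillin concentration, using zero and twofold steps from about 30 µM to 2 mM on separately sealed plates. Include the parent as the positive control, and count at both 24 and 48 hours. They should proceed only if no dose rescues the mutant. I think it more likely than not that the strain will pass, and I am confident that this is the most useful test.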